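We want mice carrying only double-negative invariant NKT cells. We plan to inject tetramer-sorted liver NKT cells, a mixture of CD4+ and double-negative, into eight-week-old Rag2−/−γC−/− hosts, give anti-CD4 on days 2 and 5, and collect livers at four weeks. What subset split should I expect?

You are relying on a short treatment to fix the makeup of a population that then has weeks to grow. In that setting, displaying an antibody's target does not guarantee lasting removal.

MAIT cells transferred into the same hosts illustrate this. Giving 0.1 mg each of anti-CD4 and anti-CD8 on day 2 and day 5 or 6 eliminates conventional T cells, yet lung MAIT frequency and the CD4+/CD8+/double-negative split end up largely unchanged. The mechanism is unknown, so I can only suspect that your CD4+ NKT cells will persist too. If they do, you would attribute a mixed graft's behaviour to one subset.

Don't assume any split until you have run a pilot. Record the input proportions, then count each subset in treated and untreated hosts at four weeks. Stain with a CD4 clone that the injected antibody doesn't block, so that masking can't pass for loss. If CD4+ cells remain, sort double-negative cells before transfer and check them again at harvest.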